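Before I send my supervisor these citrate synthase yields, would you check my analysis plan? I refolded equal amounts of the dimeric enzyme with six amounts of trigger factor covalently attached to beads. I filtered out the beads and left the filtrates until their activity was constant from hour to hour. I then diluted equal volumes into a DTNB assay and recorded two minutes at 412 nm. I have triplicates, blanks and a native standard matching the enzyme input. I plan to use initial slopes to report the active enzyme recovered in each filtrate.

A hasty report could mislabel these numbers as the fraction of all subunits that folded, when any enzyme left on the beads was never assayed. Call them recovery of active enzyme in the filtrate, and your plan is sound.

Initial slopes fall short when a reversibly binding chaperone accompanies nearly folded subunits into the assay. Rebinding then competes with assembly, creating a lag that grows with chaperone concentration. That calls for a long recording and a fit to the steepest linear part. Your chaperone left with the beads, and the filtrates reached stable activity before measurement. There is no chaperone in the cuvette to delay assembly, so proceed as usual.

1. Plot the traces and exclude any brief mixing disturbance. Confirm, as for any enzyme assay, that the early readings are linear and within the instrument's range.
2. Fit the same initial interval for every sample, the native standard and the blanks. The first minute will serve if it is straight.
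3. Subtract the matching blank slope. The blank should contain the refolding buffer, since any thiols in it react with DTNB.
4. Calculate recovery (%) = 100 × (initial sample slope − blank slope)/(initial native slope − blank slope). The standard should represent the enzyme that an aliquot would contain at complete recovery.
5. If a filtrate's volume differs from the reaction volume assumed for that standard, multiply its result by filtrate volume divided by reaction volume.
6. Calculate each replicate separately, then plot the mean and standard deviation against the amount of immobilised chaperone.

Your two-minute recordings are sufficient. If recovery falls at the higher bead amounts, report that those filtrates contain less active enzyme. A longer assay would not restore material removed by the filter.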